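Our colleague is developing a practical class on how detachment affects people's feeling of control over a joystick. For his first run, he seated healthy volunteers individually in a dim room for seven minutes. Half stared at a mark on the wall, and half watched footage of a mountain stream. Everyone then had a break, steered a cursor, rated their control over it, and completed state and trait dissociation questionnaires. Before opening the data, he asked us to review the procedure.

The stream footage is the main weakness. Solitary, passive viewing in low light acts as a mild induction. It increases absorption generally, and it increases depersonalization/derealization (DPDR) among people of average or high trait dissociation. He has probably compared two inductions, so a real effect could look small or absent. Without baseline ratings, he cannot tell whether both groups changed or neither did. We recommend rerunning it as follows.

1. Give controls something mentally active to do. Put a neutral factual article, perhaps on the history of mosaics, on the screen and say, "Please read this article until I ask you to stop." Use the same room, light and seven minutes. The stream can remain as an extra arm.

2. Move the trait questionnaire to another day, where the induction cannot affect it.

3. Obtain separate DPDR and absorption scores on arrival, after the seven minutes and after steering.

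4. Drop the break and keep steering brief. The state sometimes wears off in about ten minutes.

5. Write down the predictions. Average and high scorers should gain DPDR from staring and footage, change little with reading, and gain absorption in all three. Low scorers may report no DPDR change.

6. Add an implicit agency measure, such as how far the perceived time of a button press shifts toward the tone it causes. A larger shift indicates more agency. High scorers may report weak control even after reading, so ratings alone could mislead.

7. Analyze state scores with a repeated-measures model of condition × time × trait. First compare reading with staring and footage combined, then compare footage with staring.

8. Estimate the readers' own change at low, average and high trait values. Should their DPDR rise, a lack of group differences would be inconclusive.

That final check is needed because the case for reading rests on limited work with students, and the evidence on implicit agency is modest. He should not assume that it extends to patients.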